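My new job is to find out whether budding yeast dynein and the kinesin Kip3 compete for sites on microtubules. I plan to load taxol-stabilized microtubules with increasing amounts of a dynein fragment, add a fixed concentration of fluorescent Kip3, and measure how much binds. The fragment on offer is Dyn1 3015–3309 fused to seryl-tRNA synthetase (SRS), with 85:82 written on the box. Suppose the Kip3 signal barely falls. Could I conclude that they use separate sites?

A competition curve only tells me something if the competitor occupies the lattice, and the affinity of these fusions depends on how their stalk helices line up. I therefore need to go by the residue numbers. Dyn1 3019–3309 has the 85:82 register associated with strong binding. Four extra residues make 3015–3309 the weak 89:82 form, so the box is misleading. This protein still binds, but unchanged Kip3 could simply mean that I had left most sites empty.

First, I'll make a better competitor. I'll place Dyn1 3097–3220 directly between 23 residues of the outgoing SRS helix and 29 residues of the return helix, retaining the globular body. That graft binds microtubules roughly nine times as tightly as the fusion I was offered, probably because it favors the strong-binding conformation.

Second, I need to decide whether dynein's own stalk belongs in the question, since the graft replaces it. If I want to ask whether the stalk obstructs Kip3, I'll use 3019–3309 with K3077C and A3250C joined by a disulfide. Correcting the boundary gets me only part of the gain. The cross-link gives full strong binding, roughly doubling the force needed to pull the fusion off.

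Third, I'll match the buffers to the construct. DTT and beta-mercaptoethanol break that disulfide, so they must stay out of any experiment with the cross-linked protein, including the Kip3 stock. The graft has no engineered disulfide and needs no such precaution.

Finally, I'll label the dynein fusion, titrate it at fixed Kip3, and plot bound Kip3 against the fusion actually on the microtubules. That lets me judge a flat curve in light of how much competitor was there.

For now I'm asking only about sites on the lattice, so I'll clone the graft and save the boxed protein for a weak-binding comparison.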